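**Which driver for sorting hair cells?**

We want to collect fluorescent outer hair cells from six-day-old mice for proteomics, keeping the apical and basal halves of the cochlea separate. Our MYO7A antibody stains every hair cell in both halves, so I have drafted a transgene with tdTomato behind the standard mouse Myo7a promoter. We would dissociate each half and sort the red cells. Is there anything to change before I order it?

**Best answer**

Change the promoter, or the red cells in your basal tube will be mostly inner hair cells. That fragment follows only the canonical Myo7a isoform. It is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. Your antibody hides this because it detects several isoforms together. Basal outer hair cells probably make their MYO7A from another transcription start, although that is an inference.

One alternative is to cross an early driver, such as Gfi1-Cre, to a CAG-loxP-stop-loxP-tdTomato reporter. This also labels inner hair cells and some other cells, so you will need an additional way to distinguish outer hair cells. Be careful with prestin drivers, whose postnatal onset may leave little signal by day 6.

Before dissociating anything, image day 6 whole mounts with fixed settings. In the apex, middle and base, count red inner and outer hair cells separately, and divide their tdTomato intensity by MYO6 staining, which stays level along the cochlea. Sort only once basal outer hair cells are clearly labeled.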